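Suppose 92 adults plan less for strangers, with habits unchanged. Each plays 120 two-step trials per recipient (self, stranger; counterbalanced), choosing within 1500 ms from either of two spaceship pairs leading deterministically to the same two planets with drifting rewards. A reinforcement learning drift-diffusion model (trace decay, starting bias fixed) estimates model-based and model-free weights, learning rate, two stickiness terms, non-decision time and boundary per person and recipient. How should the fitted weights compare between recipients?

A participant sees one spaceship pair, chooses quickly, reaches a planet and collects a reward. If the same pair appears next, both habit and planning favour repeating a well-rewarded choice. If the other pair appears, only knowledge of the shared destinations carries that reward over. Someone planning less for a stranger will therefore show less transfer between pairs while retaining the extra influence of a particular spaceship's own history.

One concern is that the two weights could trade off, since their predictions overlap on same-pair trials. However, roughly 60 pair changes per recipient help separate them, while the stickiness terms absorb repetition unrelated to reward. Individual estimates will be noisy, but that is unlikely to move the group effect onto the wrong weight across 92 people. Fixing trace decay could shift absolute weights somewhat, but should affect both recipients similarly when habit learning is unchanged.

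The participant also feels the deadline and may respond less carefully for a stranger. In a choice-only model, reduced caution could shrink both weights. Here, response times and separately fitted boundaries and non-decision times help distinguish caution from weaker use of values. Planning requires only recalling which planet each ship reaches, which is feasible within 1500 ms, so timeouts are unlikely to be frequent and unequal enough to distort the comparison.

The fitted model-based weight should be lower for strangers, and the model-free weight should be about the same for both recipients. Habit's relative share will rise only because planning has fallen.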